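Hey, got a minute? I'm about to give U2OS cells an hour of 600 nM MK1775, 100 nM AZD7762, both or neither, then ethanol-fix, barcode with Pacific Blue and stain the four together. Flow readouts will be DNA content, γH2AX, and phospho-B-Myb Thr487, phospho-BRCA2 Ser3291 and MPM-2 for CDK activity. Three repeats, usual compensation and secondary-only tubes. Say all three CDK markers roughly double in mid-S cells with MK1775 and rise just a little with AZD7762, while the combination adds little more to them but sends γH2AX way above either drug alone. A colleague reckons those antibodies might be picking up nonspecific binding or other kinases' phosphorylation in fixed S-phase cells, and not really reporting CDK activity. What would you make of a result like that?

Let's draw two rows of bars, with CDK markers above and γH2AX below, and ask what your colleague's explanation would require. Secondary-only tubes don't test the primary antibodies, and MPM-2 recognises many phosphoproteins, so the question is fair. But we have barcoded samples stained in one tube and compared at the same DNA content. Nonspecific binding should give them all a similar background, which would shrink a fold change. To get a false doubling, we'd need three different antibodies to gain signal together within an hour of inhibiting Wee1, whose direct job is restraining CDK1 and CDK2. CDK activity explains that far more simply. Damage-activated kinases fit badly too, because the markers would then surge with γH2AX in the combination.

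Next we might ask whether the markers have hit a ceiling, hiding a further CDK rise. All three would have to level off at about twofold. Mitotic cells normally stain far more brightly, especially with MPM-2, so we can check for detection headroom in the same tubes. Individual sites could fill up, and bulk staining could miss a local pool of CDK, but a large hidden overall rise is unlikely.

So I'd take the result at face value. Wee1 inhibition raises S-phase CDK activity more than Chk1 inhibition does, and the extra damage from the combination isn't explained by a matching further rise in overall CDK activity. Our likeliest reading is that Chk1 provides a separate protection, such as limiting origin firing or stabilising forks, which becomes critical once CDK activity is high. The damage may still require that CDK activity. A brief CDK1/2 inhibitor treatment should collapse the marker increases and satisfy your colleague, while chromatin-bound CDC45 would test the origin-firing idea.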